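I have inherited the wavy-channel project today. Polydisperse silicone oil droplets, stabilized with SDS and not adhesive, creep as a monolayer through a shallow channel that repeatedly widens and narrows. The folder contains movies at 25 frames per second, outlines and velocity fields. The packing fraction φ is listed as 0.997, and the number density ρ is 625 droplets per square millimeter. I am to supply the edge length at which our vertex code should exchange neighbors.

My reflex is to let the water-filled junctions touch, giving a center separation ℓ = α√((1−φ)/ρ) with α = 2.0, or 4.4 µm. But that assumes each contact shrinks smoothly to nothing. Even without adhesion, a contact can collapse abruptly with about one junction width of flat interface left. A slow pump does not guarantee slow contacts, and too short a cutoff would make my simulation yield late.

I'll therefore start near α = 4.4, or roughly 10 µm. That coefficient is model dependent and comes from a single emulsion system, and the collapse mechanism is unknown, so I need my own calibration.

1. Most importantly, I'll follow many disappearing contacts, recording flat length, junction width and center separation. The onset of rapid collapse is my threshold. New movies at other frame rates and flow rates will test it.

2. I'll remeasure φ at the equatorial plane in each movie, since small errors matter greatly in 1−φ.

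3. I'll triangulate the droplet centers, assign each triangle a tensor Q along its long axis with magnitude ln(aspect ratio)/2, and average by area.

4. I'll calculate the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate and the derivative follows the flow. Numerator and denominator get averaged over time before I divide. This only applies if droplets relax faster than they are sheared.

5. With q = sign(Vxx)Qxx, I'll fit f = 1 − 0.5 exp[(q−Q*)/λ] for the yield elongation Q* and width λ. Integrating dQxx/dt = fVxx should recover the observed shapes.

6. I'll run quasistatic vertex simulations at several cutoffs, matching our polydispersity and strain amplitude, and choose α to reproduce Q*(φ). Then I'll compare that cutoff with the center separations from step 1.

My starting ℓ√ρ is 0.24, below the reliability limit of about 0.3. Any movie with φ below about 0.995 will have to rely on imaging.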